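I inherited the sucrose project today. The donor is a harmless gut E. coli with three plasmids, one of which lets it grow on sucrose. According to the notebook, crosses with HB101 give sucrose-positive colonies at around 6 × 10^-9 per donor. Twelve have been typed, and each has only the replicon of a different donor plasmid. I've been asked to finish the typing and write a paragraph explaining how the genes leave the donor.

It looks like transposition, but so far I only know what HB101 yields. With events this scarce, another recipient might give mostly fusions. Even DH5α could differ, although both are recA⁻. More HB101 colonies cannot tell me that.

So I'll grow four donor cultures and cross each with counterselectable HB101, DH5α and a sucrose-negative B strain. I'll type about 25 colonies apiece, drawn across cultures, for the genes and all three replicons. Recipient effects haven't appeared consistently between labs, so I need separate tallies to see whether we have one. Disagreement means adding a fourth strain.

Digests beside the donor's plasmids should distinguish insertions from fusions. That single replicon doesn't prove self-transfer, either. I'll transform each product into the same plasmid-free background and cross it with both a standard recipient and the strain it came from. If transfer soars, rearrangement was probably the slow step. If it vanishes, I'll suspect a helper.

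Last, I'll test the original sucrose plasmid with no helper, an intact helper and a transfer-defective one, recording detection limits. The paragraph can wait until then.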